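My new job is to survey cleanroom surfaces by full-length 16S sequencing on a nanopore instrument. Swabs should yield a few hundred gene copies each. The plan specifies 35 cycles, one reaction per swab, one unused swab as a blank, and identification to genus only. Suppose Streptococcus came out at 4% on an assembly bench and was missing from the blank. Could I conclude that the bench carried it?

Read errors are the usual nanopore complaint, but full-length reads should be adequate for the genus calls we need. I'm less comfortable with letting one reaction define the background for all the rest. A sufficiently dilute impurity stops behaving like a concentration and becomes a matter of whether a molecule happens to enter the tip. Around one copy per reaction, it often won't.

That is known for minor reagent bacteria in ordinary 16S work. It happens before sequencing, so I suspect it here too, although long amplicons need intact DNA and may see a different background. A Streptococcus template could fall into the bench reaction alone, and I'd be blaming someone's masking for DNA from a reagent. Its being a plausible oral organism is no help, as many contaminants are.

I couldn't draw the conclusion from the blank, then. First I'll split a blank extract into five before PCR and sequence each, to see whether minor genera vary and whether one contaminant always dominates.

If one does, its abundance within each swab becomes my threshold. I'll accept genera above it and omit those below roughly 0.2 times it. Anything between is likely at best, and only if every blank lacks it. I'll adjust that factor for this platform to where sporadic genera start multiplying steeply, and check it on a diluted, staggered mock community. If none dominates, each swab gets replicate PCRs, and Streptococcus goes into my report only if it repeats and the controls can't account for it.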